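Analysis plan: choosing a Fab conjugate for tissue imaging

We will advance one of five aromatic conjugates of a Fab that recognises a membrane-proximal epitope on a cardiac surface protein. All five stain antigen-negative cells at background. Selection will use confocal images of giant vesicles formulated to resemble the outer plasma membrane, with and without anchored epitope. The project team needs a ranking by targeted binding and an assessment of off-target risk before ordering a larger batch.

The ranking will use only vesicles with a validated PEG coat. On uncoated cholesterol-rich bilayers, aromatic groups can drive binding that cells largely prevent, probably through their glycocalyx. Such data could reward the stickiest candidate as the most potent or reject a useful one as unselective.

1. The readout, R, will be equatorial membrane intensity divided by background, from at least 20 vesicles per condition. R = 1 indicates no detectable binding.
2. Peptide-free 2:2:1 POPC:cholesterol:sphingomyelin vesicles will be prepared with 0–5 mol% DSPE-PEG2000. The candidate that binds bare vesicles most will be tested across this series at working concentration.
3. We will fix PEG at the lowest level where that candidate's R matches unmodified Fab. We anticipate 2–3 mol%, although this range derives from just one antibody fragment.
4. Every candidate and the parent will then be measured with no peptide, alanine-mutant peptide and intact epitope, using one peptide per 250 lipids.
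5. Candidates at baseline on both controls will be ranked by R on the epitope.

Off-target conclusions will draw on coated controls and cells. We will confirm the leader on antigen-positive cells before ordering, since matching specificity does not guarantee matching affinity.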